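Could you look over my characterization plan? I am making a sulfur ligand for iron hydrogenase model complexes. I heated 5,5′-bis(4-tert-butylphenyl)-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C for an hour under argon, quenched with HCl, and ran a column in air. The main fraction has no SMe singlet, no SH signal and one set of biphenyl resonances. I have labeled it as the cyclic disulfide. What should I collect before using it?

Get a sulfur count first. Under these conditions, a 2,2′-bis(methylthio)biaryl can expel one sulfur and close to a dibenzothiophene, and that is my leading candidate for your fraction. Like the disulfide, it has no SMe, no SH, equivalent halves and the same aromatic coupling pattern, so nothing you describe separates them.

1. Request a high-resolution mass spectrum with soft ionization. Your precursor has a neutral monoisotopic mass of 510.241. Subtracting 28.031 gives 482.210 for the dithiol, subtracting 30.047 gives 480.194 for the disulfide, and subtracting 62.019 gives 448.222 for the dibenzothiophene. Allow for the adduct you observe. If the lightest ion could be a fragment, add a sulfur analysis of the solid.

2. While you wait, find the protons ortho to the biaryl bond, which have only a small coupling of up to about 2 Hz. Ring closure makes them deshielded bay protons, so a signal beyond roughly δ 8 in CDCl₃ is an early warning. A twisted dithiol or disulfide should resonate further upfield. Compare similarly substituted compounds, because substituents also move this signal.

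3. Treat a small portion with borohydride. A disulfide should give a thiol that can be oxidized back, whereas the dibenzothiophene should remain unchanged.

4. For firm confirmation, brominate dibenzothiophene at positions 2 and 8, perform a Miyaura borylation, and attach the 4-tert-butylphenyl groups by Suzuki coupling. Compare the spectra of that material with yours.

The evidence for this closure is narrow, and its mechanism, scope and temperature threshold are unknown, so let your own measurements decide. If only one sulfur remains, this fraction cannot supply your dithiolate ligand. Try a shorter or cooler reaction on fresh precursor, and follow the sulfur count as it proceeds.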